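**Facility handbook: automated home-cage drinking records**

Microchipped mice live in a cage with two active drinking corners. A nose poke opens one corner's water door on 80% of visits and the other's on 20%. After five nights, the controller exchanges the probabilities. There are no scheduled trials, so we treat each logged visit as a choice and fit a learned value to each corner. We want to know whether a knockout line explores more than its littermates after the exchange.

Most people first count visits to the lower-valued corner, dropping those made before the values cross. But that corner is usually the mouse's accustomed one, and habit can survive dozens more visits. Stronger habit alone would raise the count.

1. Identify each mouse's favourite before the exchange, since habit will point there.
2. Score later lower-value visits separately for each corner, dividing by the occasions when that corner was valued lower. Only returns to the favourite are inflated by habit. Report both denominators, as the other will be small.
3. Score the plateau before the exchange, because general randomness should appear there too. An excess limited to later returns suggests habit or slow relearning.
4. Model habit explicitly, to estimate it alongside randomness. Start each corner's trace at zero and update H ← H + η(c − H), with c = 1 if visited and 0 otherwise. Fit η and P(old) = logistic(βΔQ + κΔH), using old-minus-new differences in value and trace. Higher κ indicates habit, and lower β indicates randomness.
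5. Analyse simulated habit-only and randomness-only differences on our schedule, because these checks are unvalidated. If they look alike, report a "lower-value choice rate" with both readings.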